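Can the clock decide a comparison? Platelets in rested, citrated blood respond more strongly to the activator TRAP when the diluent contains calcium. Minutes after collection, plain saline appears to win instead. The cause is unknown, but the pattern is general: alternatives that peak under different conditions can't be ranked universally from one.

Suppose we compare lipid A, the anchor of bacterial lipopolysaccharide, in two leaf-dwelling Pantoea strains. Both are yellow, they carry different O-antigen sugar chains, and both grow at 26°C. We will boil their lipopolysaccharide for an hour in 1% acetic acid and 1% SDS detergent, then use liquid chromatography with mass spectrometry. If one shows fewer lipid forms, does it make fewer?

Once more, two candidates meet a single schedule that may favour one. The strains replace the diluents, and the boiling hour replaces the wait. If one releases its lipid slowly, its rarer forms could drop below detection and its repertoire look falsely simple. Here, though, waiting alone may not suffice.

Releasing lipid A can take four times the acid, detergent and time in one strain as in others of its species. To learn whether Pantoea varies like this, check that treatment erases each strain's ladder of bands on a silver-stained gel. If not, step both reagents up to 2%, then 4%, sampling hourly for four hours. Count forms after the gentlest effective treatment, and confirm them in an independent preparation cleaved with 1 M acetic acid.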